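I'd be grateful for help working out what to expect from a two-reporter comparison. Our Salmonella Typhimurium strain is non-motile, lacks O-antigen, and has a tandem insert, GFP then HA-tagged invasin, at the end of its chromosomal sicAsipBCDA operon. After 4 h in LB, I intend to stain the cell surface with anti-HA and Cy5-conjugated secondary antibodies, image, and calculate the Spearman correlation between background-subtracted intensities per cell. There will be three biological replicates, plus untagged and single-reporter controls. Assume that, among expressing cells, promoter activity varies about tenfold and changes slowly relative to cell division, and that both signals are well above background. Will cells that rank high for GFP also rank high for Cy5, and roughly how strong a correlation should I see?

My first thought is that both proteins come from one transcript and, with slowly changing promoter activity, should reflect the same recent history despite different maturation and export times. Could gene order spoil that? Downstream invasin might be made less efficiently, but a proportional reduction leaves ranks unchanged. Any effect would have to vary between cells on a scale approaching the tenfold promoter range, which seems unlikely.

Next I consider the staining. Without O-antigen, the HA tag should be accessible, but rough cells can clump during spins, and bivalent antibodies can bridge them. That would matter if many clumps were scored as cells, which imaging lets me avoid. Buffer washes and antibodies should leave cytoplasmic GFP intact, and staining cold limits further expression.

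Finally, I wonder about export or labelling saturating. This would scramble ranks only if Cy5 reached a real plateau, and nothing here suggests that a single-copy insert with excess antibody would.

So I expect GFP-bright cells to be Cy5-bright, with a Spearman correlation of roughly 0.7 to 0.9 among expressing single cells, assuming about 20 to 35% independent noise per channel. I would report that separately from the whole-population value, since SPI-1-off cells rank randomly among themselves.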